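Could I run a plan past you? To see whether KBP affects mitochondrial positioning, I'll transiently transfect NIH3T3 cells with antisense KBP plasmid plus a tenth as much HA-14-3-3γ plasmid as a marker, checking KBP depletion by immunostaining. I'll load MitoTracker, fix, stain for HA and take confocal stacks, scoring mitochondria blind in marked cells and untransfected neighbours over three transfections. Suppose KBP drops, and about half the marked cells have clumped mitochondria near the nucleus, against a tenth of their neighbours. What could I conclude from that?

Start with the DNA, since that defines your two groups. Co-transfected plasmids usually enter together, and with a tenfold excess of antisense, nearly every HA-positive cell should have received it. Some neighbours will have taken up antisense without detectable marker, but that would shrink your difference. Your KBP staining checks that the marked cells really are depleted.

Those cells also make tagged 14-3-3γ, which binds many phosphoproteins, including some transport regulators, so it could conceivably move mitochondria itself. To explain your result, though, it would have to clump them in an extra four cells out of ten. You are adding a small dose of plasmid encoding a soluble protein whose family is already very abundant, so an effect that large is unlikely. Transfection stress also travels with the marker, but it is an unlikely explanation for a fivefold rise in cells that remain well spread with normal nuclei.

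Next, the dye accumulates according to membrane potential and has to survive fixation and permeabilization. If peripheral mitochondria lost their potential, they could disappear from the image and leave an apparent central cluster. That would require a strong, spatially selective loss, whereas general depolarization would mainly dim the whole cell. With a fixable MitoTracker, neighbours on the same coverslip and stacks covering the full cell depth, bright clumps should represent real redistribution.

You could reasonably conclude that the antisense treatment causes perinuclear mitochondrial clustering, most likely through KBP depletion, and thus that KBP helps maintain normal mitochondrial distribution in NIH3T3 cells. Seeing it in only half the cells fits variable knockdown. Empty vector with the same amount of marker would confirm the attribution, and I would expect it to look much like the neighbours. The result would not tell you whether KBP acts directly on a mitochondrial motor or indirectly, for example through microtubule organization.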